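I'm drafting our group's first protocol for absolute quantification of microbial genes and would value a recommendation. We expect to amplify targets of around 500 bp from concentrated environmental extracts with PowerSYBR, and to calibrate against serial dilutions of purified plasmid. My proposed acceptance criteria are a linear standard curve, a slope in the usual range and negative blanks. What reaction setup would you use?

Your setup needs carrier DNA. With long amplicons in PowerSYBR, plasmid standards amplify less efficiently than concentrated extracts because they contain so little total DNA. Your samples will read high even on a plate that meets all three criteria. Carrier raises the efficiency of the DNA-poor wells while barely affecting the others, largely removing the mismatch and reducing the overestimate. Choose pUC19 and make sure your primers do not match it. Then write it into the protocol at 0.05 ng/µL final, in one master mix shared by standards, samples and blanks.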